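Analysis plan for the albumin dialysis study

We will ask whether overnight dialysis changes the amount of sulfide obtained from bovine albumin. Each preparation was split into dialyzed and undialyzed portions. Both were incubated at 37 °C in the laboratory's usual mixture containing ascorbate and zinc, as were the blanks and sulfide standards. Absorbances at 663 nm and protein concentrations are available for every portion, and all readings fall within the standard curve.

Ascorbate becomes a concern when sulfide is released in hot alkali, as it markedly reduces albumin's yield in NaOH at 80 °C. Our incubations ran at 37 °C, where its presence leaves the yield unchanged. We will therefore use the existing readings without correction or repeat assays.

We will subtract blanks, convert absorbance to nanomoles of sulfide using the standards, and divide by milligrams of protein. The outcome will be the mean paired difference in µmol/g, with its confidence interval, interpreted as sulfide released under these conditions.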